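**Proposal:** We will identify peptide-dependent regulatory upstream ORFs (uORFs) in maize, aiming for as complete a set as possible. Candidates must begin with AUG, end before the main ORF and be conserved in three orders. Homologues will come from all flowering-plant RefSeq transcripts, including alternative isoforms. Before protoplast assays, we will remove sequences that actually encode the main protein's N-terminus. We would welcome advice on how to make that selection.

**Review:** This selection decides what will ever reach an experiment, so its mistakes will be invisible. A criterion modelled on the ideal positive tends to shut out a whole group of less tidy ones. In work on rotary motors, for example, accepting only marker beads that travel in obvious circles excludes many motors that are really turning.

The ideal here would be a uORF that is never joined to the main ORF in distant species. But your search includes alternative isoforms, and splicing can join the two even where the uORF is a true regulator. Insisting on that ideal would leave your set incomplete.

The regulatory uORF of S-adenosylmethionine decarboxylase appears fused in up to about a quarter of homologues across diverse plants, so taxonomic spread cannot establish misannotation. Please use frequency. Count a hit as fused when its uORF match lies inside the transcript's largest ORF, in any frame, and require ten or more transcripts. Set aside fractions of 0.3 and above, after confirming that known regulators pass in your database release. List candidates narrowly below the cutoff as ambiguous, and include them in the assays.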